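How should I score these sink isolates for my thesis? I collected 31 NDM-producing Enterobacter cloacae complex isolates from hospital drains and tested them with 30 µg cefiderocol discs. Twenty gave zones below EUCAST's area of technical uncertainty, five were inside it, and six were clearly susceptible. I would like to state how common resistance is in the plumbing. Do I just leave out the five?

Small zones like yours can arise from true resistance or from the test itself, because cefiderocol uptake depends on iron and results shift with agar and disc brand. In NDM-producing Enterobacterales, even zones below the uncertain range can mislead.

Retest all 25 by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Count those with minimum inhibitory concentrations above 2 mg/L, checking the current breakpoint, and divide by 31. The evidence comes mainly from clinical Klebsiella, so tabulate zones against broth results to see how far it holds for your Enterobacter.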